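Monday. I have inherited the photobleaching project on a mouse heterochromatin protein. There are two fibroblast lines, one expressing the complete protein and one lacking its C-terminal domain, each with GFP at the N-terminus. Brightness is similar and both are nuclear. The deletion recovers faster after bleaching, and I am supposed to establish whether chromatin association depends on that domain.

Could GFP hurt only the deletion? Yes, if it masks a backup contact that matters once the domain is gone. Equal brightness wouldn't reveal that. I don't know how common this is, so I'll move GFP to the C-terminus of both and bleach again.

I'll also measure the purified, untagged pair on 20, 40 and 60 bp DNA, because a contribution may emerge only on longer duplexes. Either tag placement or length could flip the answer. Until then, my conclusion applies only to these N-terminal fusions, with tag interference still possible.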